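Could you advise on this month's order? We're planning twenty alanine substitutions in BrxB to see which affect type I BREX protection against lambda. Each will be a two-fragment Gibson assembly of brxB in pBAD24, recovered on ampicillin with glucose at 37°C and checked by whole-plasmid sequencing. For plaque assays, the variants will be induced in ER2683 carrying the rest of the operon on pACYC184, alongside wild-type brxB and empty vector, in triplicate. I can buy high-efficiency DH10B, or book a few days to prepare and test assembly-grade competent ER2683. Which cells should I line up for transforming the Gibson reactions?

The choice turns on whether these plasmids need anything from ER2683 while they are being built. They would if BrxB were harmful without its partners, as some defence proteins are. But BrxB is a small accessory component of the complex, with no recognized nuclease activity of its own, and glucose keeps the pBAD promoter well repressed during recovery. Alanine substitutions are unlikely to change that, and whole-plasmid sequencing would expose any clone that had survived by picking up a second mutation.

Moving the finished plasmids between strains deserves a thought, because DH10B does not add EcoKI methylation, and its DNA is restricted by hosts that retain that system. ER2683, however, is a restriction-deficient cloning derivative lacking the hsd region, so it should accept those minipreps readily.

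BREX itself could in principle object to incoming DNA without its methylation mark. Your recipient lacks brxB, though, so defence should be inactive when the plasmid arrives. Any consequences of restoring the system on induction would be the same whichever strain first recovered the assembly, and your wild-type and empty-vector controls will show whether complementation works. The pBAD24 and pACYC184 origins are compatible, and their markers differ.

What remains is efficiency and labour. Two-fragment assemblies are forgiving, so homemade ER2683 would probably work, but you would spend days preparing and testing them to save one easy transformation. If they already carried the operon plasmid, your sequencing preps would also contain a mixture of two plasmids. DH10B gives you a clean stock of each variant, and its recA mutation helps keep those stocks stable. Intact plasmid then needs only modestly competent ER2683, which a quick calcium chloride preparation will provide.

Buy the high-efficiency DH10B for the Gibson reactions. Recover and sequence the twenty variants there as you planned, then transfer the verified plasmids into ER2683 carrying the rest of the operon for the plaque assays. I see very little chance that this route will cause you trouble.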